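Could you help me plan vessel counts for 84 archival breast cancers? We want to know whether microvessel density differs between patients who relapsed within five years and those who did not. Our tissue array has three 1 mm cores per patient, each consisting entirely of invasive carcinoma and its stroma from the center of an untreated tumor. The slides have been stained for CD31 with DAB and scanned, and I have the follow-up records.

Your existing CD31 slides suit this question.

Marker choice becomes a problem when a breast comparison includes normal lobules or in situ lesions. Many capillaries there can stain for CD36 without detectable CD31, so one group loses more vessels from its count than another. That calls for counting validated vessels with either marker. Your cores, however, contain only invasive carcinoma, whose vessels are mostly CD31-positive and largely lack CD36. Neither outcome group contains the capillary bed that gets missed, so proceed as usual.

1. Code the images so that scorers cannot tell who relapsed.
2. Outline viable tumor with its stroma, leaving out folds, holes, and necrosis. Record the area in square millimeters.
3. Set the staining threshold against a control without primary antibody, and apply it consistently.
4. Count each distinct CD31-positive vascular profile once, whether or not it has an open lumen. Reject stained plasma cells and other leukocytes by morphology.
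5. For each patient, divide the total count across cores by their total evaluable area.
6. Have a second observer score a random subset, and assess agreement.
7. Compare the groups using one density per patient, and report the difference with a confidence interval. Account for grade and receptor subtype, and use survival analysis if follow-up is incomplete.

Give most of your attention to consistent counting and sampling, since small cores capture only part of a heterogeneous tumor. Report how closely each patient's cores agree, and describe the result as central tumor density.

Findings on these marker patterns are mixed across laboratories, so during routine slide review, check that small channels containing red cells stain in both groups. Nothing in your design calls for spending more array sections on a second vessel marker.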